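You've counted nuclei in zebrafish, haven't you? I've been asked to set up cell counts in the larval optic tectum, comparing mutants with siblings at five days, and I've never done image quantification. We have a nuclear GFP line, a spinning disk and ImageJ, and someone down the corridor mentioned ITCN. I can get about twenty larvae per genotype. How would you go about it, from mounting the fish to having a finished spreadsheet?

I haven't counted them myself, but I'd use 3D detection in a defined tectal region, checked against hand counts. ITCN works on single planes, so it recounts nuclei across a stack. TrackMate, included in the Fiji version of ImageJ, finds them in 3D.

Anaesthetise larvae in about 0.016% buffered tricaine and mount in 1.5% low-melting agarose, with the top of the head against the coverslip for an inverted microscope. If pigment obscures the tectum, raise both groups in 0.003% PTU from 24 hours. Use about three clutches, image in mixed order and genotype afterwards, or code the files.

Use a 40× water objective if available, with 1 µm steps through one tectal lobe. Keep settings constant and avoid saturation. Try a few spare larvae first to check that deep nuclei remain distinct. If they blur, use a smaller region anchored to landmarks such as the midline and neuropil boundary.

In Fiji, check the voxel size, outline your region and measure a dozen nuclei. Enter that diameter, probably 4 to 5 µm, in TrackMate's LoG detector, making sure your slices are read as depth rather than time. Adjust the quality threshold against small volumes counted by hand with Cell Counter in three fish per genotype. Aim for agreement within about 10%, with similar errors in both groups, then freeze the settings and export the spots for every fish. If crowded nuclei merge, try Cellpose or hand count systematically sampled boxes.

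Give the spreadsheet one row per larva, with ID, clutch, genotype, body length, count, region volume, density and any exclusion reason. Volume is the summed outline areas multiplied by slice spacing. Keep both count and density, since a smaller tectum can have normal packing, and body length helps flag general developmental delay. Compare genotypes with larvae as replicates and clutch as a blocking factor. Twenty per group should detect a difference of about 0.9 standard deviations.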